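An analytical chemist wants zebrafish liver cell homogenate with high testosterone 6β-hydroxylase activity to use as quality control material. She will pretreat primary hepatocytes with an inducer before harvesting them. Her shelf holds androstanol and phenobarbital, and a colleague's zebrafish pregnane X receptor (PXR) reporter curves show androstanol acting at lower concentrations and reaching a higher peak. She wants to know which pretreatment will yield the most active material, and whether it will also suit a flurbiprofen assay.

Compare both compounds in hepatocytes, each across its own effective range, before committing the batch.

**Question 1. Why is that comparison needed when the reporter has a clear winner?**

The reporter indicates roughly how much compound is needed, but it can mislead about how much enzyme activity follows. Steroids such as androstanol can fall short in hepatocytes, as can bile salts, perhaps because these cells break them down faster. She should tentatively expect material about twice as active from phenobarbital. The absence in fish of the constitutive androstane receptor, its familiar mammalian route, is no reason to exclude it, because it induces at concentrations that activate zebrafish PXR.

**Question 2. How should she run the comparison?**

She should spread androstanol doses around 20 μM and phenobarbital doses around 0.9 mM, their approximate half-maximal concentrations (EC50). The phenobarbital series should reach about 3 mM, since a ceiling of 100 μM would make it look nearly inactive. She should include matched vehicle wells, expose for 48 hours and discard doses that harm viability.

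Next she should wash the cells, assay the 6β product separately from other testosterone metabolites, and normalize to time and protein. She then fits v = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where v is the rate, C the concentration and n the Hill slope. The compound with the higher hepatocyte maximum at tolerated doses is her choice.

**Question 3. What should she verify before scaling up?**

She should measure flurbiprofen 4-hydroxylation directly. Phenobarbital at 2–3 mM is likely to raise it strongly, but inducer rankings can change with the substrate. If androstanol performs poorly, she can measure how much remains in the medium or renew it during exposure, since depletion is still an unproven explanation. Finally, she should repeat the pilot with fresh cells, because these expectations have a narrow evidence base.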